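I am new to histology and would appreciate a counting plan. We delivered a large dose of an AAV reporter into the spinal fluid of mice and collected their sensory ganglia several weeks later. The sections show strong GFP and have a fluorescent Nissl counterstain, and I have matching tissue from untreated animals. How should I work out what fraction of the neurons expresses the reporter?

Count twice, because some of the brightest neurons may lack Nissl staining, and skipping them lowers your estimate. Working blind, first outline nucleated Nissl-stained neurons (N) with GFP hidden. Then inspect GFP for additional nucleated, neuron-shaped cells. Let untreated tissue define positivity, giving P original positives and A extra ones. Present both 100 × P/N and 100 × (P + A)/(N + A), a logical but untested adjustment.

Neurons may also have been replaced by satellite cell nodules, so grade neighboring hematoxylin and eosin sections blind. Where there is damage, write "percent of surviving neurons."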